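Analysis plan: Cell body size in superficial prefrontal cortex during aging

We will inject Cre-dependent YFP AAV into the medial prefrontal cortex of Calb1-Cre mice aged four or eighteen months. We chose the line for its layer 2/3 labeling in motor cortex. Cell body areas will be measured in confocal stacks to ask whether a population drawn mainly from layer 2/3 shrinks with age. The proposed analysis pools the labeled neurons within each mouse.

A neuron enters this dataset when it both takes up the virus and expresses Cre. The sample therefore reflects the line's behavior at the injection site, which can depart from its behavior in motor cortex.

Such departures affect certain deep-layer lines in medial prefrontal cortex. Rbp4-Cre picks up some layer 2/3 cells. For Ntsr1-Cre, laboratories disagree, finding either layer 5a neurons that innervate accumbens or predominantly layer 6 neurons that innervate thalamus. A study using that line would need to establish its founder, stain the reporter and layer markers, and examine both targets in its own colony.

Our driver is Calb1-Cre, which labels mainly layer 2/3 in both areas when the reporter is delivered by AAV to adults. The motor cortex expectation thus holds for our design, and no separate mapping cohort is needed.

An observer blind to age will exclude misplaced injections and outline the cell bodies. We will calculate one mean per mouse, compare ages with Welch's t test, and report the difference for a mainly layer 2/3 population.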